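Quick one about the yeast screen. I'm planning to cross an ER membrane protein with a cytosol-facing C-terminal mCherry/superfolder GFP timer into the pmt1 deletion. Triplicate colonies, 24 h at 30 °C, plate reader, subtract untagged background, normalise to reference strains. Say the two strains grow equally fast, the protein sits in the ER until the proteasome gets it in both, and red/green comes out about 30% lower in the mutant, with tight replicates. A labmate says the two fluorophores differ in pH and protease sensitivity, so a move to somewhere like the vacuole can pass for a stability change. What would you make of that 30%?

The red/green ratio reports the average age of the protein pool, because superfolder GFP matures in minutes while mCherry takes considerably longer. A lower ratio means that fewer molecules survive long enough to turn red. Equal growth rules out faster dilution, leaving the question of whether the deletion affects the fluorophores themselves.

The labmate's mechanism is real, but it needs a substantial pool of tag in another compartment. In the vacuole, GFP is quenched and degraded while mCherry persists, so delivery there raises the ratio. Explaining a fall would require a vacuolar pool in the wild type that the mutant loses. Here the protein stays in the ER until proteasomal degradation in both strains, so that explanation fails.

Pmt1 could also act on the label, since O-mannosylation can interfere with GFP folding in the ER. That happens in the lumen, however, and this timer is made and folds in the cytosol, out of the enzyme's reach. Loss of Pmt1 may alter the folding or quality control of the protein's luminal parts, but that would be a real effect on stability.

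Finally, the proteasome does not always finish off superfolder GFP, and surviving green fragments can lower the ratio. To produce the whole 30% fall alone, extra fragments would have to raise green by roughly 40% at constant red. With the same tag and degradation route, there is little reason to expect that without more protein passing through the proteasome. Fragments are therefore more likely to amplify a real change than to invent one.

The 30% drop is best read as faster turnover of the protein in the pmt1 deletion, whether the effect is direct or indirect. It does not mean a 30% shorter half-life, because the ratio depends nonlinearly on lifetime. A cycloheximide chase would supply that number if needed.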